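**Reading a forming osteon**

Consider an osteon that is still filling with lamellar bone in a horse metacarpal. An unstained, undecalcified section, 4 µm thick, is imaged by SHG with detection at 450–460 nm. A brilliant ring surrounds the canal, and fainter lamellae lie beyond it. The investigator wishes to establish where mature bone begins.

Although the ring looks like dense bone, it is probably deep osteoid. In such sections, this unmineralized layer tends to be brighter than mature bone while holding far fewer fibrils. Molecular order suffices for SHG, and mineral possibly suppresses the surrounding signal.

Because this pattern is not widely established, let mineral decide the boundary. Map calcium and phosphorus on the identical section, then superimpose the images using osteocyte lacunae as landmarks. Matrix bordering the bone with SHG but little or no mineral is provisionally deep osteoid. Mature bone begins where calcium reaches its plateau.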